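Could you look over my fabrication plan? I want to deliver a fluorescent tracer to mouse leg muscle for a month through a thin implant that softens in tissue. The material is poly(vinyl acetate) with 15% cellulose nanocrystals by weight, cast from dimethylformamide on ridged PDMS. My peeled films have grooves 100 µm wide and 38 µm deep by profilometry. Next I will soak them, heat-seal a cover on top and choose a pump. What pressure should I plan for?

Don't choose a pump from that depth. Films that are simply cast and peeled lose half to three quarters of it during soaking and bonding, and halving the height raises resistance roughly sevenfold.

Make new films, with ridges about 50 µm wide. Once implanted and soft, a 100 µm roof can stick to the floor even in pressed material.

Vacuum-dry at 60 °C for a week. Then comes the essential step: leave each film on its mold and press both between PTFE sheets at 90 °C for one hour. This preserves the channel through sealing. No pressure is established, so use the lowest that lets test pieces survive bonding. Cool and demold, and press the cover on its slab too.

Soak both overnight in deionized water at 20 °C and bond at 50 °C for 15 minutes. Section a spare for height h, then estimate ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)] from viscosity μ, length L, flow Q and width w.

Implant evidence is limited, so confirm delivery in your mice early.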